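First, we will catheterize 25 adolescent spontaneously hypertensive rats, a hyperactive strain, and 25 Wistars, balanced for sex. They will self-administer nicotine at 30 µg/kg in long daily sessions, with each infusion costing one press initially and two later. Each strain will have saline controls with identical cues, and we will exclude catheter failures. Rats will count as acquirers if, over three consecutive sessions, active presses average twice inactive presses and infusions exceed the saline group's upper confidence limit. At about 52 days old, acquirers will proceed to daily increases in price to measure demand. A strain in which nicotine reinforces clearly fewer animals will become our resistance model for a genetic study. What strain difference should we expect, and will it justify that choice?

Nicotine dose is scaled to body weight, so a size difference between the strains should matter little. Catheter failures could mimic resistance, but we exclude them. The cues can reinforce pressing on their own, and giving each strain saline controls with identical cues lets us measure that. Those controls also set the bar for acquisition, though, so we need to consider how a hyperactive strain would fare against it.

General activity adds presses to both levers. Suppose nicotine adds 20 active presses in either strain. A Wistar with a background of 10 presses per lever reaches 30 against 10 and passes easily. A hypertensive rat with a background of 40 reaches 60 against 40 and fails, despite an identical drug effect. To reach a ratio of two, the added presses must at least equal the background, so the more active animal needs more reinforcement to qualify. Long sessions allow plenty of stray pressing, and a price of one or two presses does little to separate it from drug seeking.

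The infusion criterion probably leans the same way. Active saline rats will earn more infusions, and any greater variability will lift their upper confidence limit further. Meanwhile, nicotine intake is limited by satiation and aversive effects, so a reinforced rat may never clear that limit. Rising prices could expose its motivation, but only acquirers reach that stage, leaving the misclassified animals untested.

We should therefore expect fewer hypertensive rats to qualify, with a substantial risk that the gap reflects activity. We are moderately confident of that direction, and much surer that the count alone cannot justify a resistance model. We should take every rat with a working catheter, including saline controls, through demand testing, and compare the nicotine-minus-saline effect between strains as a continuous measure. Only a strain showing a clearly smaller nicotine effect as the price rises should go into the genetic study.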